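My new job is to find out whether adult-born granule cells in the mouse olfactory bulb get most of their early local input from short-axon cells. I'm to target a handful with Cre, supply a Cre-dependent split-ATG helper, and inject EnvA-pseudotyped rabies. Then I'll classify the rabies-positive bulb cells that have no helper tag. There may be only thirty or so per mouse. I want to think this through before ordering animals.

A cell ends up in these counts either because rabies spread to it from a starter or because it was labelled without Cre being involved. The second route is real in mouse dorsal hippocampus, where a low helper dose gives up to about 20 local cells with no clear tag. They look just like inputs. Its size in the bulb is an open question, and thirty cells leave little margin.

So I'll order a few extra mice to receive no Cre, with the same virus lots, doses and survival time, and tally bulb and distant cells separately. I'll deduct the highest bulb count from both my short-axon count and my bulb total. A brain that doesn't exceed that control can't be distinguished from background.

Is this sure to give the right answer? No. It's a cautious test that charges all the background to my favoured cell type, so it could reject a true majority, and the adjusted share is unvalidated as a connectivity measure. I'll accept that cost and claim a short-axon majority only if one remains afterwards.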